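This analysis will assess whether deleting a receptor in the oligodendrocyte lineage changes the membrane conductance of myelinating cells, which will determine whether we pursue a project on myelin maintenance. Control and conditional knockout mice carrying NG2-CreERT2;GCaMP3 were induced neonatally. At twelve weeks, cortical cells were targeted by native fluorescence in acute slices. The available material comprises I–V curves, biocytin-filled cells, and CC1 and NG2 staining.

Staging will precede any genotype comparison. Because GCaMP3 signal declines with maturation, our sample probably contains few myelinating cells. Linear, CC1+/NG2− cells will be analyzed as differentiating unless thin confocal sections show their processes continuing into sheaths positive for myelin basic protein.

If too few qualify, we will report that the effect on myelinating cells remains untested, and defer the project decision until we have recordings using a reporter that stays bright. As the decline is only qualitatively documented, we will compare patched stages with those in anti-GFP-amplified sections from both genotypes.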